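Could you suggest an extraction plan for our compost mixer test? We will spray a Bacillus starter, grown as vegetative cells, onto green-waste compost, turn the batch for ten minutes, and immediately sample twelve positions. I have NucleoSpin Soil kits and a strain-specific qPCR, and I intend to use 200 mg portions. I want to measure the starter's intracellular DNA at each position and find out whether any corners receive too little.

The usual approach is to wash the compost and bead-beat it whole, but that costs yield from freshly added bacteria. Separating the cells first recovers more, roughly two- to threefold for one gram-positive species when averaged over several materials. For compost, a version that returns the solids does better still. The extra DNA matters most in your thinly dosed corners, where the signal may approach the assay's limit.

Use this procedure, with the centrifuge at 4 °C.

1. Wash 200 mg of compost for 5 minutes in 1800 µL of PBS with 5 mM EDTA.
2. Spin at 500×g for 10 minutes and save the supernatant.
3. Wash the solids for 5 minutes in 200 µL of 0.125% trypsin. Add 50 µL of 0.125% trypsin inhibitor and continue for another 5 minutes.
4. Repeat the slow spin, keeping both the supernatant and the solids.
5. Pool the supernatants and spin at 10,000×g for 30 minutes.
6. Combine that pellet with the solids, bead-beat them together, and finish the kit procedure.

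Much of the DNA will still be missed, particularly with a gram-positive starter, so compare positions with one another and do not read the copy numbers as total cell counts.

Laboratories do not all see the same benefit, so try this on spare compost before mixing day. Prepare triplicates of the pellet with solids, the pellet alone, and washed compost lysed whole. That last set needs its wash because free DNA would otherwise inflate its yield. Measure native 16S by qPCR, including a dilution to reveal inhibition. You can also dose the spare compost and run your starter assay on the same extracts.

If either separated version beats whole lysis, use the better one at all twelve positions. If neither does, run the mixer test with your usual extraction.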